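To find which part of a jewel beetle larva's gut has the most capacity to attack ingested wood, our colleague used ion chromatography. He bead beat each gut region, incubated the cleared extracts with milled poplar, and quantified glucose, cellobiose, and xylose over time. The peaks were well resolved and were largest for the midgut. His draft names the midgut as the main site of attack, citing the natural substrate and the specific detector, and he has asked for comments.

The chromatography identifies the sugars well, but it cannot tell where the enzymes were before bead beating. In the larva, midgut wood lies within the peritrophic membrane, apart from the epithelium. In the vial, epithelial enzymes have free access to poplar. Because the wall can supply the bulk of midgut activity and usually little of the hindgut's, the apparent leader could be second in activity available to food.

The detector can stay, but the preparation should be repeated with lumen and wall separated.

He should weigh fresh larvae and lay the midgut, anterior hindgut, and posterior hindgut in individual dishes with about 100 µL of cold buffer at the appropriate luminal pH. The decisive step is to slit each piece, including the peritrophic membrane, and wash out its contents without scraping off cells. All fluid and particles go into one tube, and the tissue goes into a second. Bead beating comes afterward.

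Next he should centrifuge at 4°C and 20,000 × g for 10 minutes and retain the supernatants. Wood holds on to enzymes, so the pellets need a protease inhibitor wash, 10 minutes on ice in mild lysis detergent, and another clarification. Both extracts are then incubated with poplar at the regional pH. Matching blanks should cover the detergent, the poplar, and sugars already in the extracts.

Each sugar's release rate, in µmol per minute, is scaled by extract volume over assayed volume and divided by total larval mass. He should add the paired extracts, combine the two hindgut parts, and compare luminal totals within replicates, showing each compartment and wall as well.

Intact segments from spare larvae should roughly equal lumen plus wall if little was lost. Support for a ranking reversal is limited, and similar luminal shares across regions would vindicate his ordering. Either way, the draft should claim only capacity, since neither retention time nor lignin breakdown was measured.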